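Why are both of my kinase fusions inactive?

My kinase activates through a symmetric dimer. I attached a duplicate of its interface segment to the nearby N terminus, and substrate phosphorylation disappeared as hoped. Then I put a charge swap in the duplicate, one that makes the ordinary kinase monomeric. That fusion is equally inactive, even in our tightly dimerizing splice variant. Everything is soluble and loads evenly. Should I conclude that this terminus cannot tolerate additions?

You cannot conclude that yet, because a specific block can give exactly this pattern.

In the ordinary dimer, your charge swap is present on both subunits. In the fusion, only the duplicate is damaged, and the linker holds it beside a normal site. Occupancy is C/(C + K), where C is effective concentration and K is the dissociation constant without a tether. For illustration, at C = 10 mM, weakening K from 10 µM to 1 mM only lowers occupancy to about 90%. The splice variant settles nothing, since a surface that holds its partner better may also hold the duplicate better.

Shuffle the duplicate so that its contact residues no longer line up, preserving composition and linker. Compare it with unfused kinase and the original fusion, matching concentration, activator and buffer separately for each variant.

If the shuffle has unfused activity, your block is specific and the charge swap probably still binds. If it inhibits, a different shuffle and a bare linker will help separate accidental binding from fusion damage. The precedent is a single protein, so let these comparisons decide.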